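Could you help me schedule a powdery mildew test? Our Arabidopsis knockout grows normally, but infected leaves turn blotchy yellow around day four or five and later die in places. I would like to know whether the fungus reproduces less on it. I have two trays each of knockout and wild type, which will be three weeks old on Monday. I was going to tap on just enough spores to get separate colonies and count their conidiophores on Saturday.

Give one tray of each genotype about 100 conidia/mm² and harvest the following Monday, on day seven. With few spores, tissue death can start too late to affect Saturday's count, making a resistant knockout look susceptible. Confirm that lesions precede harvest by about three days, and wait longer if necessary. Stain with trypan blue and tally conidiophores in randomly chosen fields, even dead or bare ones. Colonies will fuse, so report the tally per mm² examined. Run your sparse plan on the remaining trays to learn whether anything also acts earlier.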